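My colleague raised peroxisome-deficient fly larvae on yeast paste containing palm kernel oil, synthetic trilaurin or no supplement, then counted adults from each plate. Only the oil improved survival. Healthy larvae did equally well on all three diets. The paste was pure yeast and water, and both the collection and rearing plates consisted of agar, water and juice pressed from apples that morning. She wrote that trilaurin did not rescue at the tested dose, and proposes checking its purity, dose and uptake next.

Her conclusion is appropriately narrow, and her plan should go ahead.

This pattern warrants a look at the medium, because peroxisome defects can also damage mitochondria. When the food or underlying agar contains nipagin, an antifungal that can harm mitochondria, a synthetic supplement may lose its benefit even though the natural oil still works. In that situation, one would test mutants and healthy animals with and without the preservative before changing the supplement. Here the paste and both kinds of plate contain no preservative, and the juice is freshly pressed. There is no additive to omit, so the ordinary follow-up applies.

1. Verify the identity and purity of the trilaurin, and check that its dose supplies about as much lauric acid as the oil does.

2. Test doses below and above that amount, with unsupplemented and oil controls in each run. Include healthy larvae to reveal harm at higher doses.

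3. Begin with at least five independent plates of 25 first-instar larvae per condition, adding plates if variation is large. Keep using fresh plates and note any microbial growth.

4. Calculate benefit as supplemented survival minus unsupplemented survival. Give a confidence interval based on plates, since larvae sharing a plate are not independent.

5. Confirm feeding with a dye in separate groups, and measure lauric acid in larval tissue after the gut has cleared. Trilaurin is solid at rearing temperature, but that alone does not show failed delivery. Reformulate if uptake proves poor.

6. If uptake is adequate and survival remains unchanged, test other fractions of the oil, both alone and combined with trilaurin.

Should a dose rescue, she should compare it directly with the oil before crediting trilaurin with the whole effect. Otherwise, she can report that trilaurin alone was insufficient over the range tested.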